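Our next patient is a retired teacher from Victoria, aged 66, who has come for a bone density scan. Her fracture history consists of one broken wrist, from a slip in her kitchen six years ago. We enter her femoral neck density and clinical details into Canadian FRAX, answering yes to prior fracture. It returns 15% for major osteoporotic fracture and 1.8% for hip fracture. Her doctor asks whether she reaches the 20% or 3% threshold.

Recall when old fractures make Canadian FRAX read low. Its yes/no question misses the extra risk from a clinical vertebral fracture or from two or more fractures. Either history calls for multiplying major fracture probability by 1.3, and multiple fractures also call for multiplying hip probability by 1.7.

This woman has had a single fracture, at the wrist. The ordinary input covers that adequately, as it would a lone old hip fracture. We therefore report 15% and 1.8% as calculated, and tell her doctor that she falls below both thresholds.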